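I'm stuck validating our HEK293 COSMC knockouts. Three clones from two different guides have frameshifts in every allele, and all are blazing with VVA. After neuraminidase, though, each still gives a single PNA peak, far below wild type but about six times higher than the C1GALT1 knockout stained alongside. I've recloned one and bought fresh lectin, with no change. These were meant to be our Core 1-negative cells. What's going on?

Most likely, your clones are true COSMC knockouts that still make some core 1. COSMC2, a close homolog once presumed to be a pseudogene, appears to act as an inefficient backup chaperone for T-synthase. Single peaks and recloning argue against wild-type contamination, two guides make a leaky allele unlikely, and the lower C1GALT1 signal argues against lectin background or serum.

To confirm, knock out COSMC2 in one clone, using guides and primers that distinguish it from COSMC, and C1GALT1 in parallel. Stain the pools 7 to 10 days later. PNA should fall to your control's level in both. Include a 200 mM galactose control to define background. If the signal persists despite good editing, use O-glycomics to identify it.

For core 1-negative cells, I'd stop recloning and switch to the C1GALT1 knockout, ideally with a second clone and a rescue. A verified COSMC/COSMC2 double knockout is an alternative. Keep the COSMC clones as Tn-high, core 1-low comparators.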